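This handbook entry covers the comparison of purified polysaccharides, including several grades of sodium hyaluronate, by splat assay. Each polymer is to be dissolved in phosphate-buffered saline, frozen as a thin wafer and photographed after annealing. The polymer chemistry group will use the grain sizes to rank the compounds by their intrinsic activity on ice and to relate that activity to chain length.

Use the ordinary cell-free assay for this work. Cells need to be added when the question is how an apparently inactive additive protects a cell suspension. Hyaluronate of about 136 kDa, for example, does little to ice alone but inhibits recrystallization in the presence of 8% sheep red cells. Here the quantity wanted is each polymer's own activity, and cells or their contents would confound the ranking.

1. Dissolve all polymers at matched concentrations in one batch of buffer. Salt content affects grain growth, so the background must be the same throughout.
2. Prepare a buffer blank and a known inhibitor in that buffer. The blank defines uninhibited growth, and the inhibitor shows that the run can detect a reduction.
3. Make at least three independent replicates of every solution. Several photographs of one wafer do not capture variation between preparations.
4. Release 6 μL from about 1.5 m onto a slide at −78 °C. The impact and rapid cooling produce a thin layer of fine grains.
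5. Hold the wafer at −8 °C for 20 minutes. Grains keep growing during the hold, so unequal times or temperatures would distort the order.
6. Average the sizes of the ten largest grains in each field. Large grains grow at the expense of small ones, which makes them a useful measure of recrystallization.
7. Divide each polymer's mean by the mean for the blank. A smaller ratio means stronger inhibition, and polymers that cannot be distinguished given the replicate variation should share a rank.

Repeat any run in which the known inhibitor fails. Otherwise, enter polymers that match the blank as having no detectable intrinsic activity at that concentration, and send the ranking to the chemistry group.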